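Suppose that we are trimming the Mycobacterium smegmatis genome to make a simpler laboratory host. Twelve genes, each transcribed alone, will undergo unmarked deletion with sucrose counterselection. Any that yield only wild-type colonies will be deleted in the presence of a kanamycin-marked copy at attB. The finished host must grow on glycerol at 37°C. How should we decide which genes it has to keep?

Polar effects are the customary worry, but none of these genes shares a transcript with a neighbour. More troublesome is that each candidate must pass through a construction process before its growth can be seen. A test with hurdles of its own rejects some candidates that have the desired property. In flies, for instance, a fluorescent reporter of recombination can stay dark inside certain genes, possibly because the cell silences that region, so darkness cannot establish that recombination failed.

Our mutants must form, hold their own among wild-type cells and withstand sucrose. An extra copy could assist them without being necessary afterwards, and we would keep genes that could have gone.

A gene that can be deleted only in a merodiploid may still be dispensable. Decide by transforming each confirmed deletion strain with equal amounts of two hygromycin-marked attB vectors, one empty and one carrying the gene. Plate on glycerol medium at 37°C with hygromycin alone, find kanamycin-sensitive colonies, and verify them by PCR and Southern blot. Keep the gene if only the gene-carrying vector replaces the resident. Similar yields mean that it can go, and supply the null as well.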